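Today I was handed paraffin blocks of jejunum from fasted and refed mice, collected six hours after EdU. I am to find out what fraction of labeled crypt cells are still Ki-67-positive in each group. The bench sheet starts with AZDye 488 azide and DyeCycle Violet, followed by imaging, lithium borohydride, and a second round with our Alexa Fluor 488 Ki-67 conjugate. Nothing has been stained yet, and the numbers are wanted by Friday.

If I rushed through that sheet, I could report nearly complete overlap in both groups and miss a real difference. I am used to green antibodies vanishing in borohydride, but the clicked EdU would still be shining after two treatments, and I would be counting it as Ki-67.

Our conjugate is green, so it has to go first. I will image Ki-67, bleach for 15 minutes at 1 mg/mL, and make sure the crypts are dark at the EdU settings. Only then will I click, for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Having bleached should cost me no noticeable EdU signal. From then on, green is taken.

The violet stain lasts, so I can align on it. I also want a neighboring section without the antibody, to see how many EdU nuclei pass my Ki-67 cutoff anyway. Since the persistence has only been described qualitatively, I will bleach one finished slide and compare matched exposures myself.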